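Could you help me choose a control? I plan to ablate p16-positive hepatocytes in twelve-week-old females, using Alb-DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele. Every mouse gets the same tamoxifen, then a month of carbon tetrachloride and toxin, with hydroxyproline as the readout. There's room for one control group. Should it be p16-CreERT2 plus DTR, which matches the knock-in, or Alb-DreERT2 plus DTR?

Tamoxifen's own effects on the liver are the usual worry, but your equal dosing covers those.

I'd ask instead how many cells depend on just one safeguard. Disabling something often leaves a trace of activity, and heavy exposure can make that trace count. A plant receptor engineered to recognise a new chemical, for example, still responds to high doses of its old hormone, probably through leftover affinity.

In your mice, Alb-DreERT2 removes one stop across the hepatocyte population. The other probably admits a little receptor expression, enough for a month of toxin to cause mild fibrosis. Your first option escapes that injury, so any benefit of ablation would look smaller than it is.

Take the second: Alb-DreERT2 plus DTR littermates, given both tamoxifen and toxin on the experimental schedule. State that the knock-in is unmatched. Also save sections and score them by zone. Carbon tetrachloride mainly injures pericentral tissue, so periportal or midlobular collagen in both groups would suggest this background damage.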